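A fluorescent reporter is supposed to let people sort activated fibroblasts from injured mouse hearts. I read that it does so well at later times, but early on it misses most cells already containing the activation protein, probably because it trails behind. The "negative" tube is then full of activated cells.

Something similar happens with three or more premixed plasmids. Many cells that express one fail to express the rest, for reasons nobody knows, so each plasmid needs its own reporter. The mechanisms needn't be related, but in both cases a convenient signal is trusted beyond what it covers.

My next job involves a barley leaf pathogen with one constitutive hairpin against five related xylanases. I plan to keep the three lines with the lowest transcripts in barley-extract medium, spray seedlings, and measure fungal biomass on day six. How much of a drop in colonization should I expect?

I am also letting one reading vouch for things it hasn't measured, and anything missed will shrink the contrast with controls. My medium is like the day on which the reporter works, and my five genes are like the plasmids, each needing its own evidence. I can't predict a size, but the drop may understate the family's contribution, or vanish.

What the analogies couldn't tell me is that targets silenced in culture can actually exceed wild type in leaves. I'll therefore select from infected seedlings, harvesting candidates, wild type and an empty-vector control in triplicate at early and established stages. I'll measure each xylanase with primers outside the hairpin, normalize to fungal references, and rank gene by gene, since an average could hide an overshoot.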